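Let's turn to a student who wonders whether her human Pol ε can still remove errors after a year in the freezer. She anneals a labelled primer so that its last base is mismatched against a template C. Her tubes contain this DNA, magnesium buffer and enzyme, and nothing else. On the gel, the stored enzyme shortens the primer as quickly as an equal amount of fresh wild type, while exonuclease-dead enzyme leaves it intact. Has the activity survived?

That C may have caught your eye. It causes trouble during synthesis with dGTP missing and the other nucleotides abundant, when wild type slips past it, chiefly using A, much as exonuclease-dead enzyme does. For that experiment you would choose template A, G or T. But her tubes hold no dNTPs, so she is watching excision directly. She can plot the fraction of intact primer against time, as usual, and conclude that the exonuclease survived. Not every lab sees the same read-through pattern, incidentally, so test both controls if you ever measure it.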